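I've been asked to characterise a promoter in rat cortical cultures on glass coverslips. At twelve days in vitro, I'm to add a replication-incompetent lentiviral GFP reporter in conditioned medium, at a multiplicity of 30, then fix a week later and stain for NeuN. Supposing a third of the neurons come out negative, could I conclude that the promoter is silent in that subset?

I'd be reading a negative from something applied outside cells that have long since settled in. If material around a target holds up the agent, "never reached" and "doesn't respond" give the same picture.

It reminds me of digesting protein clumped on beads for mass spectrometry. An overnight digest at room temperature yields neatly cut peptides but misses proteins, possibly because the enzyme can't enter the clumps. The quality of what comes out says nothing about what was left behind.

Nor would my bright neurons vouch for the dark ones. By day twelve they have a hyaluronan-rich matrix, with pores that can be smaller than the vector. I'd underestimate the promoter's range, and might invent a neuronal subtype.

So no, I couldn't. Vector alone leaves transducible neurons unlabelled, probably because of that matrix. I'll make hyaluronidase fresh at 90 U/mL in complete medium, and use 150 µL in a final 450 µL, vector included. That gives 30 U/mL, which improves coverage without detectably increasing death. Both stay on for at least 48 hours. Sister wells will get 0 and 10 U/mL, and I'll score GFP among NeuN-positive cells after seven days. Even with enzyme, delivery is incomplete, so I'll call the promoter silent only in neurons with independent evidence of receiving the vector.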